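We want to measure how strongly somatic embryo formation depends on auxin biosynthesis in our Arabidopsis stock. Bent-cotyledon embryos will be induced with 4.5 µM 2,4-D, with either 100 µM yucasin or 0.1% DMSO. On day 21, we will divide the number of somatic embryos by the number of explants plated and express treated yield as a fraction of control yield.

Most people would add yucasin at dissection and read that fraction as the response remaining after inhibition. To see why this fails, write yield as Y = S × E, where S is the fraction of explants surviving and E is the number of embryos per survivor. With t for treated and c for control, the measured ratio is:

Yt/Yc = (St/Sc) × (Et/Ec).

Our question concerns Et/Ec, which equals the measured ratio only when survival is equal. Immediate exposure to yucasin can drive St to zero. Yield is then zero whatever the auxin requirement, and Et cannot be estimated. Healthy controls establish only Sc.

No calculation recovers Et without survivors, so the design must protect St. Culture all explants for one day without yucasin, then transfer both groups to their respective media. New embryo identity becomes detectable about five days later, so little of the treatment window is lost, although auxin made that first day may contribute.

Finally, record S separately and calculate E = Y/S. This also checks the delay, whose benefit rests on one laboratory's observation. A zero with unknown S remains inconclusive.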